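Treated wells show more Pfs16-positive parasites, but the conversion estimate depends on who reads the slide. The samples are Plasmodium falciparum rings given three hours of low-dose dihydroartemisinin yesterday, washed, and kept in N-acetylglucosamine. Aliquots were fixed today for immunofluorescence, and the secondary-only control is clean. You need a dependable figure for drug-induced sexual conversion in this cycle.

The usual first fix is to accept only positive cells with one nucleus. Stalled asexual parasites can pass that test, however, and dihydroartemisinin can raise same-cycle Pfs16 positivity without detectably adding gametocytes.

Smear each well today for total parasitaemia. Four days after treatment, use Giemsa smears to count distinctly elongated or D-shaped gametocytes per red cell. Divide by today's parasitaemia and multiply by 100. How often staining misleads is unknown, so compare the treated-to-control ratios from both readouts. If only staining rises, record "increased marker positivity, conversion not demonstrated".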